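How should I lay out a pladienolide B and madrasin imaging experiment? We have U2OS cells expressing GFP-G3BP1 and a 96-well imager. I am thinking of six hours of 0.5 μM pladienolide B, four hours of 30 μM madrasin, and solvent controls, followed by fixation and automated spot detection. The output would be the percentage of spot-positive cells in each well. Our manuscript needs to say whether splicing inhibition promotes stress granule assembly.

Add arsenite to the layout. As written, it would miss suppression by pladienolide B and credit madrasin with inducing stress granules, pointing you toward the wrong conclusion.

1. Run each drug and its solvent both unstressed and with 0.25 mM arsenite during the last 30 minutes. Most solvent-treated cells should respond to arsenite. If they don't, fix that dose first. The stressed wells are where a loss of assembly becomes visible.

2. Include several pretreatment times, extending pladienolide B to 24 hours, and export granule area along with percentage positive. At six hours, granules still form but are smaller. By 24 hours, they are almost entirely blocked.

3. Classify the spots that appear without arsenite. Madrasin produces small puncta containing G3BP1, TIA1 and poly(A) RNA, so none of those signals distinguishes them from canonical granules. Co-stain for eIF3b, eIF4B and RPS6. Use separate wells for cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM), and put arsenite granules through the same tests as controls. Expect madrasin puncta to be negative for the three markers and resistant to both compounds. Their cause is unsettled, but the combined pattern tells you they are noncanonical.

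4. Back up suppression with SF3B1 siRNA for 72 hours or isoginkgetin (100 μM, four hours), and repeat with thapsigargin (1 μM, one hour) as the stress. These options are workable, although they haven't been shown to outperform others and cannot prove a drug acts through splicing. Don't count on madrasin for confirmation. After arsenite, most madrasin-treated cells still make granules containing eIF3b and eIF4B, though without RPS6.

Your original layout would suffice for saying only that madrasin induces G3BP1-positive puncta. Since the manuscript is about assembly, use the expanded plate and report the arsenite response separately from the drug-induced puncta.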